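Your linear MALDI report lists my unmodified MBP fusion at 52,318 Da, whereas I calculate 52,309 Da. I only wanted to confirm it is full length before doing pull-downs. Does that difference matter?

No, that difference doesn't matter. Nine daltons in 52 kDa is about 170 ppm, comfortably within normal error for linear MALDI on a protein this size, where peaks are broad and errors of a few tens of daltons are routine.

The result supports a full-length protein. Losing even one residue would lower the mass by at least 57 Da, and clipping back to MBP would remove thousands.

Go ahead with the pull-downs, and include an equimolar MBP-only control to identify anything binding the tag or resin.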